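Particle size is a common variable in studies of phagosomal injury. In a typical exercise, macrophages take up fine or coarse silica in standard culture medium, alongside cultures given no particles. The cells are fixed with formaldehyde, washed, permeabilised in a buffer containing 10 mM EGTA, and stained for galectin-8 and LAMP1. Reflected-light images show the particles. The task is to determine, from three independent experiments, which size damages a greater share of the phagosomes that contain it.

The standard approach is to count galectin-8-positive compartments, and its weakness appears when Ca²⁺ is manipulated in living cells. Recruitment can require local Ca²⁺ leakage, so BAPTA-AM may hide continuing damage, making galectin-3 the better marker. In this exercise, however, the only chelator is added after fixation, when galectin-8 is already cross-linked in place. The standard count is appropriate.

Segment particles, LAMP1 and galectin-8 independently, with the sample identities hidden and the same settings throughout. Use the particle-free cultures to establish background staining and set a threshold for positivity. Identify the phagosomes containing silica, then divide the number positive for galectin-8 by their total. This fraction allows for the two sizes producing different numbers of phagosomes.

Calculate one value per size in each experiment, and compare the sizes as three pairs. A consistently higher fraction indicates more frequent damage at the dose and time tested. There is no need to restain for galectin-3, which could overlook small lesions that galectin-8 detects.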